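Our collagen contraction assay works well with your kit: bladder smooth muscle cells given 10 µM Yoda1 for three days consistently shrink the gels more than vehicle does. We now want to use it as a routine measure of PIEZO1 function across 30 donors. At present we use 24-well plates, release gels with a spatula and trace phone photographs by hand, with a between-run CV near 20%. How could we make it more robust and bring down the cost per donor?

I would move to 48-well plates and standardise release and imaging, which are the likeliest sources of technical variation.

- Cast 250 µL gels at your current cell and collagen concentrations, halving the usual material per gel. Use one cold master mix and triplicate wells.
- Precoat wells with 1% BSA for an hour at 37°C so gels float free with gentle pipetting, and release at a fixed time.
- Mount the phone above a light pad, include a ruler and measure areas with a Fiji macro.
- Reserve single lots of collagen and serum, match passages and freeze single-use Yoda1 aliquots.
- Include a banked reference donor in every run, and report Yoda1 minus vehicle as a percentage of starting area.

Three-day contraction also reflects growth, contractility and matrix remodelling, so donors could differ despite identical PIEZO1 activity. For the routine measure of channel function, I would use a 96-well calcium assay, reading 0.3 to 30 µM Yoda1 for three minutes and normalising to ionomycin. It needs fewer cells, and you could save collagen by running gels only on high and low responders. Keep gels for all 30 if contraction itself is your question.

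Before scaling up, run three donors on three separate days to check the CV, and confirm that PIEZO1 siRNA reduces both responses relative to non-targeting siRNA, each with its own vehicle. Yoda1's slow effects often need PIEZO1, but this varies between systems, and days of exposure may let it act through other routes. If the calcium response disappears but much of the extra contraction remains, don't use the gels to rank donors for PIEZO1 function.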